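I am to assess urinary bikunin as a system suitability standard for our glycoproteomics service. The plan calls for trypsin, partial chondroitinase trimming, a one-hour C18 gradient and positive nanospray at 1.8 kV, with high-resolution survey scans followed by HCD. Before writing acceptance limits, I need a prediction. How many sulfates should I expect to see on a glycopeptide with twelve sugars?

My instinct says hardly any, since sulfate is famously labile. But I would be carrying a reputation earned in one step over to a different step. Whether a weak attachment survives probably depends on how hard the molecule is driven, so wreckage after a violent event says little about its condition beforehand.

This method looks at each ion twice, once after spraying and again after collisions. If I based my limits on the second look, I would set them far too low, and a source that really stripped sulfate would pass. If I distrusted both looks, I would add a negative-mode run that we may never need.

The particular fact to remember is that protonated chondroitin sulfate glycopeptides shed sulfate extensively in HCD but appear to lose little in a gentle source. Twelve sugars include four GalNAc residues, and bikunin carries roughly one sulfate per GalNAc near the linker. I therefore expect precursors with around four, alongside fragments that may have none.

I will keep the run positive, use HCD to confirm the peptide, and write the limits around MS1. For this chain, I subtract the peptide, any other modifications, 993.2809 and three times 379.1115 from the neutral monoisotopic mass, then divide by 79.9568. Should the answer fall well short of four, I will look for lighter species exactly tracking heavier ones, and soften the source if I find them.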